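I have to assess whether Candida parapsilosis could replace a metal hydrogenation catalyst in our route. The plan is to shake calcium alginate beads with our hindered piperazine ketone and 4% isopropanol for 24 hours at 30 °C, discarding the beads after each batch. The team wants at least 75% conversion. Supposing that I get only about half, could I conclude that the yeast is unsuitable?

I would be passing judgment on a catalyst after seeing it in just one formulation. What gets measured is the performance of catalyst and surroundings together, and an ingredient included for mechanical reasons may alter the chemistry or the delivery of substrate. That matters most when the reaction is struggling to finish.

My mechanical ingredient is calcium, and my ketone is likely to be slow. Half conversion would tell me that these beads miss the target, but could understate what the cells can do. We might abandon a workable route.

Reasoning alone wouldn't tell me which ion to prefer. It happens that fresh zinc beads of this yeast can push slow piperazine ketones substantially further, sometimes by enough to bridge a gap like mine, despite a long soak in a salt that I'd have thought toxic. Its reductase is a zinc enzyme, which is a possible but unproven explanation. Zinc beads do wear out sooner, but we won't be recycling them.

So I'll make zinc my first candidate. I'll split one slurry between chilled 2% zinc chloride and 2% calcium chloride, cure for 12 hours, and wash three times in Tris. Both get 10 mM ketone at 0.3 g beads per mL. I'll follow conversion to 24 hours and check enantiomeric excess before giving the team a verdict.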